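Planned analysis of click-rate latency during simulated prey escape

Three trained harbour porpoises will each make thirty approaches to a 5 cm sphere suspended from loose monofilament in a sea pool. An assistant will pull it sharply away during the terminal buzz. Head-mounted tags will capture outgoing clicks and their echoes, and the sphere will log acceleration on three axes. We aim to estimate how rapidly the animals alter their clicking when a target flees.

Alignment. Zero will be the hand-picked apex of the V in the target's echo trace. Sensor onset could roughly double the latency, because it includes line tightening and rotation that scarcely affect echoes. We will construct echograms from Hilbert envelopes of 100–250 kHz audio, with one decibel column per click, one click interval wide, and range equal to sound speed × delay / 2. Gradual or obscured turns will be excluded.

Stimulus strength. We will report root-mean-square acceleration, with gravity removed, across 500 ms from the initial transient. Conclusions will cover fast escapes only.

Outcome. We will calculate the share of interval changes that are positive in 50 ms bins spanning ±500 ms. Latency will be the earliest post-zero bin above chance, estimated from 1,000 random pairings that impose one trial's buzz-start-to-apex delay on another's buzz.

Checks. Because the animals' insensitivity to early motion is inferred, we will measure the sensor's lead and inspect echo strength and slope throughout it. The apex can understate latency, so rounded turns or responses at or before zero will prompt a second estimate from the first slope change.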